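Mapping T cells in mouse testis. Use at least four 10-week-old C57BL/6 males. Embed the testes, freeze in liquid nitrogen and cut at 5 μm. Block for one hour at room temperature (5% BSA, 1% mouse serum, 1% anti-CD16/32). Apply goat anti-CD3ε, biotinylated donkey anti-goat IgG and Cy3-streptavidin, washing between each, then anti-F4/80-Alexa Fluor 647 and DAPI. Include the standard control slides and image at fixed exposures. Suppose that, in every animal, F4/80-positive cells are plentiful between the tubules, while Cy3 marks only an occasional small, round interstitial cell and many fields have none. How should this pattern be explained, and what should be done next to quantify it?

I first wonder whether anything here could hide T cells. Freezing generally preserves CD3ε, and neither mouse serum nor anti-CD16/32 should mask it. Bovine IgG contaminating the BSA could bind the anti-goat secondary, but that would mainly produce haze. F4/80 staining doesn't validate the Cy3 steps, although a spleen positive control would expose their failure.

Could the signal be spurious? Streptavidin can bind endogenous biotin in mitochondria-rich Leydig cells, and interstitial cells can autofluoresce. However, I would then expect widespread granular staining in larger, often clustered cells, also visible without primary antibody. Occasional small, round cells fit poorly with that.

That leaves sectioning. Assuming roughly 10,000 T cells in a 100 mm³ testis, a 5 μm section would show around one per square millimetre, so many high-power fields should be empty.

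I read this as normal testis, with abundant interstitial macrophages and sparse T cells. To quantify it, I would tile-scan whole sections at systematically spaced levels, counting nucleated, CD3-positive, F4/80-negative cells and including all empty fields. I would sample enough area to expect roughly 100 cells per mouse, then report each animal's count per square millimetre of total and interstitial area.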